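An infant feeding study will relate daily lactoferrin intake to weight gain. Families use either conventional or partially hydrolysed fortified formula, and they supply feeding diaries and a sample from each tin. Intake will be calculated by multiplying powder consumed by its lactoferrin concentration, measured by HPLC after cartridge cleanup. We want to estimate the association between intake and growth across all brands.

Validate spike recovery for every formula before calculating any intake. If the heparin cleanup or extraction loses more from certain brands, their users will be assigned falsely low intakes, distorting the association with growth. Calibration against pure solutions leaves this bias intact.

Begin with two warm extractions in 0.2 M phosphate at pH 8. This buffer frequently suffices, but partially hydrolysed formula may yield nearly everything or only about half, depending on the laboratory. The explanation remains untested. Add known amounts spanning each brand's expected content, and divide the measured increase by the addition.

Where that fraction is under 0.90, reanalyse using fresh pH 6.0 phosphate supplemented with 2 M urea, 80 mM NaCl, 4 mM EDTA and 0.16% Tween 20. Consider pooling two or three extractions for powders below 100 mg/100 g. Keep the mixture complete, as its components are most effective jointly and the urea does not prevent binding. Hold the pH, because its yield diminishes towards 8.

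Support for this mixture comes from a single laboratory, so revalidate each affected brand before fitting the growth model.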